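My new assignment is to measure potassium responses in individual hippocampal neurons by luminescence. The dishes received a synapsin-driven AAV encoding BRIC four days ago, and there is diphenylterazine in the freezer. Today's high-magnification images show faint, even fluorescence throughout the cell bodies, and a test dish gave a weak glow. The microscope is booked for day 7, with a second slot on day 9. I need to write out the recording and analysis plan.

My first thought is whether day 7 is too late. It would worry me with strongly expressed Orange CaMBI 110, which can form extensive puncta by day 5 and leave cells fluorescent but dim in luminescence and unresponsive. The suspected cause, though unproven, is cross-linking through its two copies of a dimeric fluorescent protein.

These dishes express BRIC, which carries a single monomeric fluorescent protein, and their fluorescence is even. The CaMBI deadline does not apply. Letting faint cells build expression is reasonable, so I am keeping both bookings.

1. I will maintain the cultures normally until day 7, then check cell health and fluorescence while choosing fields.
2. I will add diphenylterazine to a sister dish and confirm that its light is measurable and rises with potassium. If the cells are healthy but still too faint, I can use day 9.
3. I will start with a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. After adjusting these on the sister dish, I will hold them fixed.
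4. For each short recording, I will collect unstimulated frames and then bring potassium to about 30 mM.
5. I will outline cells without reference to their responses and subtract a cell-free background to get L(t).
6. Because the glow fades as substrate is used, I will fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the initial brightness, P is the plateau and k is the decay rate. Each cell's response is L(t)/B(t) − 1.
7. I will give a calcium-insensitive luciferase control the same addition. It should hardly change, which would show that adding liquid does not explain the brightening.

I will then summarize the responses by dish and report the cell numbers and recording day. The experiment can go ahead as booked.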